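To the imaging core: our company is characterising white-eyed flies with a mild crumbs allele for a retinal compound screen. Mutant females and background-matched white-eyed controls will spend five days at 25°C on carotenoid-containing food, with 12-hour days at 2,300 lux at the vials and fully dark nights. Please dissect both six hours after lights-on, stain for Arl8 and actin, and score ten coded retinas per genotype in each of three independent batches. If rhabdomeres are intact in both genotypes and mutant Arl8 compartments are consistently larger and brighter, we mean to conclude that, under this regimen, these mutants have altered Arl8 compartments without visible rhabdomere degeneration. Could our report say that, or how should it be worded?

The exposure amounts to 60 hours of light at 2,300 lux, divided by dark nights. Eyes without screening pigment absorb that light efficiently, and dietary carotenoid supports a full rhodopsin pool, so substantial rhodopsin traffic into the endolysosomal system is expected. The regimen could therefore enlarge Arl8 compartments or stress photoreceptors even in controls. However, both genotypes are white-eyed and receive the same light and food, and the claim is explicitly confined to this regimen. A light-dependent difference would still satisfy it.

Timing is the next consideration. Endocytosis and clearance vary over hours, much faster than the five-day treatment, so samples taken at different times of day could differ spuriously. Dissecting both genotypes six hours after lights-on removes that explanation. Light damage is also possible, but the conclusion is drawn only if rhabdomeres are intact in both. Actin staining shows their loss or gross distortion, and the word visible appropriately leaves ultrastructural and later damage open.

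Size and brightness are not wholly independent, because a brighter object near the resolution limit can appear larger. That would matter for a claim about absolute volume or degradative function. Here, either more Arl8 per compartment or true enlargement counts as an alteration. Thirty coded retinas per genotype, with agreement across three independent batches, make scorer bias or one uneven staining run an unlikely cause, while background matching supports the genotype comparison.

If the results are as described, the report can say, as proposed, that under this regimen these mutants have altered Arl8 compartments without visible rhabdomere degeneration. Confidence in that wording is high, and the design needs no change.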